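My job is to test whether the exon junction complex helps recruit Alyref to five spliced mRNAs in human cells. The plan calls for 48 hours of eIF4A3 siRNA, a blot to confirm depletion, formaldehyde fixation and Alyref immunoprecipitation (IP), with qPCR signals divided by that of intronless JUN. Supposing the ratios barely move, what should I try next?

A steady ratio only tells me about the top if the bottom stays put. When both respond to the same influence, the response cancels. I remember this from toxicity assays: a protein's supposedly benign version can kill vulnerable cells as readily as the disease version, so their ratio shows no harm.

Could JUN respond to my knockdown? Possibly, because eIF4A3 and Casc3 crosslink to single-exon RNAs, and losing eIF4A3 reduces Alyref on such RNAs. If target and JUN recoveries both halved, I would wrongly decide that recruitment is independent of the complex.

Before trying a harsher knockdown, then, I'll stop treating an intronless RNA as unbound. From the outset I'll split each lysate into input, Alyref IP and an equal-antibody IgG IP. Each condition gets normalised to its own input, and each amplicon to its own IgG recovery. Reports on intronless transcripts conflict, so JUN and two others go in as test RNAs. I'll call one negative only if it lies near IgG and depletion leaves it there.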